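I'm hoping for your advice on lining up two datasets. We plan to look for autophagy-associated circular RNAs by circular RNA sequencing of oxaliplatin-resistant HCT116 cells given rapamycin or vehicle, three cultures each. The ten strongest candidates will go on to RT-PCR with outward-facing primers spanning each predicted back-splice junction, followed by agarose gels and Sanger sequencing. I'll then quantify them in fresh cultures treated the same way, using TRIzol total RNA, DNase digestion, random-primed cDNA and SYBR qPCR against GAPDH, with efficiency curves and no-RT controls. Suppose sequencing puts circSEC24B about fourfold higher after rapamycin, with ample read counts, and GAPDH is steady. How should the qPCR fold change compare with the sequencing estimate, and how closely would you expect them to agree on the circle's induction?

Both methods compare the same junction between rapamycin and vehicle. Differences in absolute detection efficiency, including any RNase R enrichment used for sequencing, should largely cancel within each method's ratio. Random priming suits a circle, efficiency curves support the qPCR calculation, and GAPDH is steady.

One error that might not cancel is junction signal from linear RNA, through rearranged exons or template switching during reverse transcription. Total RNA would retain those templates, and neither Sanger sequencing nor no-RT controls would distinguish them. However, reducing a fourfold induction to twofold would require an unchanging background twice as abundant as the basal circle. Template switching is generally rare and seldom lands precisely on annotated splice sites, while abundant rearranged transcripts are unusual. For a well-covered, sequence-confirmed junction, so much background is unlikely. RNase R resistance would provide direct evidence of circularity, but there is little reason to expect it to change this comparison.

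The denominators also differ. If sequencing is normalised to total back-splice reads, a general rise in circles after rapamycin would be divided out, whereas qPCR against GAPDH would retain it. Slower proliferation can let circles accumulate, but the whole pool would have to roughly double to produce a clear disagreement, and nothing given suggests that. In the other direction, choosing the ten strongest hits favours estimates that were high by chance, although ample counts and three cultures should keep that inflation modest.

The qPCR should therefore confirm an induction of about fourfold, corresponding to a normalised Ct roughly two cycles earlier. As a rough expectation, three- to fivefold, or about half a cycle either way, would be good agreement, with a slightly smaller value in fresh cultures unsurprising. The datasets are best lined up as log2 fold changes, both of which should be near 2.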